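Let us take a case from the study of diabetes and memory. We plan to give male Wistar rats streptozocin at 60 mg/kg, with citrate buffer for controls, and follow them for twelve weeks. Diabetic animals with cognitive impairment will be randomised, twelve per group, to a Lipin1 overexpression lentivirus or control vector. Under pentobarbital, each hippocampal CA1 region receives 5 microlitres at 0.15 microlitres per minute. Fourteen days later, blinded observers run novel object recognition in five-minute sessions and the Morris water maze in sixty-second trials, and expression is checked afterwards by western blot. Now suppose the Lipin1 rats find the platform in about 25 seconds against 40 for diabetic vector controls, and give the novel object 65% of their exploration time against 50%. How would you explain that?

The first alternative I would consider is movement, since diabetic rats can be weak and escape latency depends on swimming speed. However, both groups are diabetic and receive the same anaesthetic, injection volume and lentiviral exposure, so surgical injury should be similar. Lipin1 itself would have to make rats swim about 60% faster to turn 40 seconds into 25 along the same path, which is unlikely after local CA1 expression. Object preference is also a proportion of exploration time, so simply moving more would not shift it from chance to 65%. Swim speed, path length and total exploration from your recordings can confirm this.

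Cataracts are plausible after twelve weeks of diabetes and could impair both tasks, but randomisation should spread them across groups, and a hippocampal injection is unlikely to clear them.

Provided the blot confirms overexpression, the likeliest explanation is that raising hippocampal Lipin1 improves spatial learning and recognition memory in these diabetic rats. Controls show no object discrimination, while treated animals remember the familiar object and find the platform sooner. Better neuronal lipid metabolism and synaptic function are plausible mechanisms, though these tests do not establish them. Whether recovery is complete depends on the comparison with your citrate controls.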